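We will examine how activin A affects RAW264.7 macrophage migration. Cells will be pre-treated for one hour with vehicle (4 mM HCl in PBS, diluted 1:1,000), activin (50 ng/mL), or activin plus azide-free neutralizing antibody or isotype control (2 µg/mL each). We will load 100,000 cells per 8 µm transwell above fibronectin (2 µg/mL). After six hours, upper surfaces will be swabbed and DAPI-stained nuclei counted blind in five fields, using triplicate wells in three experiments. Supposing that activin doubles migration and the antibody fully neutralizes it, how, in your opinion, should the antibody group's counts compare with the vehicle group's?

The antibody group should fall back to about the vehicle count. If vehicle wells average 50 nuclei per field, activin alone and activin plus isotype should each give about 100, and activin plus neutralizing antibody about 50.

A transwell count also depends on how many cells survive, so could toxicity mimic neutralization? To erase a doubling, the antibody would have to kill or disable about half the cells within seven hours. That is implausible at 2 µg/mL without azide, and the isotype group covers general effects of adding immunoglobulin, including Fc receptor binding. The vehicle is no more threatening. It contributes only 4 µM HCl, which is negligible against the millimolar buffering of culture medium. Six hours is also too short for differences in proliferation to produce a twofold change.

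The counts can therefore be read as migration. Expect an antibody-to-vehicle ratio near one, within experimental scatter, with the isotype group remaining near two. Average the triplicates and compare groups using the three experiments as your replicates.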